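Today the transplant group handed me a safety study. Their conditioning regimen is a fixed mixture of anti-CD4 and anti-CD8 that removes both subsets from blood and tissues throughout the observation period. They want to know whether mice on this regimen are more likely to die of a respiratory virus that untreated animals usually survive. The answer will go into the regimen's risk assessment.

Most people would compare the mixture with an isotype control, and I should consider whether that leaves anything out. It would if I were screening for any role of T cells. A subset left without its partner can do harm, so animals lacking one may fare worse than animals lacking both. That pattern has limited support and is absent from several models. Checking for it takes both single depletions alongside the other two groups.

Here, though, every treated mouse loses both subsets for the whole study, and the net effect of that loss is exactly what the risk assessment needs. Two groups will do.

I will randomize mice to mixture or isotype, with enough animals to detect the smallest rise in mortality that would concern the team. I will confirm lung depletion, compare survival with one log-rank test at 0.05, and give the survival difference with its confidence interval. Daily weights and lung virus at three weeks will show whether survivors recover slowly. My conclusion will describe the regimen as a whole.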